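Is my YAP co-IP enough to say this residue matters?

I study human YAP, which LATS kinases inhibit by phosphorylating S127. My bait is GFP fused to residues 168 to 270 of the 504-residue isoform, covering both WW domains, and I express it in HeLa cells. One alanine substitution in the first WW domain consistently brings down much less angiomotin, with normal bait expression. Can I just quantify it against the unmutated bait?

Yes. With full-length bait, you would need to ask whether the substitution had reduced binding by raising inhibitory phosphorylation, and you would retest it alongside S127A. Your construct begins at residue 168, so S127 is absent and that extra background is unnecessary.

Run both baits together with a GFP-only control, subtract background, divide angiomotin by precipitated bait, and compare across independent transfections. Check folding too, since single substitutions can destabilise WW domains. If the fold holds, report that the residue contributes to angiomotin binding by this fragment.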